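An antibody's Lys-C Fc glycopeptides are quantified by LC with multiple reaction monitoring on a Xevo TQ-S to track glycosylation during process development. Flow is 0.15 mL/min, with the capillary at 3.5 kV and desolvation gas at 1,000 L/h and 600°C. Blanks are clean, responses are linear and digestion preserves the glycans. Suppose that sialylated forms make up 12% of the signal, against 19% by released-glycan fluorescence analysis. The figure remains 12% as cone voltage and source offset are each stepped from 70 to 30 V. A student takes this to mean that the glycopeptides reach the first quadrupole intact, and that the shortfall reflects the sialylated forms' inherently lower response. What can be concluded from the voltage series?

If the student is right, lowering those voltages should leave the sialylated share unchanged, and it does. If collisions driven by the cone or offset were removing sialic acid, we'd expect some recovery between 70 and 30 V. So the series argues against that particular loss over that range.

But could the glycopeptides be breaking and still give a flat 12%? They could if the damage happened somewhere those voltages don't control. Digestion is covered, and clean blanks and linearity deal with background and saturation. Losing a constant fraction, though, gives a perfectly linear response.

What stayed fixed throughout? The spray conditions did, including 1,000 L/h of gas set to 600°C for only 0.15 mL/min of liquid. Evaporation keeps droplets well below that setting, but it's still strong heating as they dry, and sialic acid linkages are labile. Any loss there would precede the cone and look the same at every voltage. The products would drop out of the sialylated transitions and might be counted as neutral glycoforms.

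Lower response is plausible too, since sialylation can change ionization, charge-state distribution and fragment yield. Either explanation could turn 19% into a steady 12%, so these data can't choose between them.

We can conclude only that the shortfall is insensitive to cone voltage and source offset from 70 to 30 V. Before calling it inherent, I'd reinject the same digest at the low voltages while stepping desolvation temperature down toward 300°C, following absolute areas as well as proportions because desolvation efficiency will change too. A sialylated share climbing toward 19% would point to a heat-dependent loss, while another flat result would strengthen the student's reading without proving it. Until then, intact arrival remains unestablished.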